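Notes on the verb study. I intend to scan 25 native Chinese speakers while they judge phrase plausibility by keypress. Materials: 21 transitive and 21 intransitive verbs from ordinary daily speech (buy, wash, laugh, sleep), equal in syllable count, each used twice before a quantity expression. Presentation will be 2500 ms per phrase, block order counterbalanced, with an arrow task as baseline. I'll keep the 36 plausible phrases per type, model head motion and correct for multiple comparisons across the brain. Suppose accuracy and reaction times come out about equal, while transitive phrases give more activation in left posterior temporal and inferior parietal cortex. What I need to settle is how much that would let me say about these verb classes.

The direct comparison of the two phrase types cancels most of the reading, deciding and keypressing, so what matters is what else differs between your lists.

Word frequency is one candidate, since matching syllables doesn't match familiarity, and rarer words can increase activation in language areas. To explain your result, though, one list would need to be consistently and appreciably rarer. Both come from everyday speech, and a substantial gap would usually slow responses, which you aren't seeing. Equal behaviour doesn't guarantee equal neural effort, but together these facts make frequency or general difficulty an unlikely main cause. Reporting corpus frequencies would document the point without further scanning.

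A closer issue is what comes bundled with transitivity. Buying and washing involve something acted upon, whereas laughing and sleeping don't, and readers may supply an understood object before or within the quantity expression. Chinese readily allows omitted objects, and your equal accuracy and speed argue against one set being awkward. Representing that extra participant could well contribute to the activation, but it is largely part of the distinction you are studying. It limits your ability to separate syntax from meaning without undoing the comparison.

You could reasonably say that, in these Chinese phrases, transitive verbs engage left posterior temporal and inferior parietal cortex more than intransitive verbs, without a detectable performance cost. That is consistent with retrieving and integrating richer argument structure. Base the claim on the corrected transitive versus intransitive contrast, since the arrow baseline shows only broader task activity. It wouldn't establish separate neural systems for the two classes, a purely syntactic effect or that these regions are necessary, and it applies most securely to common verbs like your 42.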